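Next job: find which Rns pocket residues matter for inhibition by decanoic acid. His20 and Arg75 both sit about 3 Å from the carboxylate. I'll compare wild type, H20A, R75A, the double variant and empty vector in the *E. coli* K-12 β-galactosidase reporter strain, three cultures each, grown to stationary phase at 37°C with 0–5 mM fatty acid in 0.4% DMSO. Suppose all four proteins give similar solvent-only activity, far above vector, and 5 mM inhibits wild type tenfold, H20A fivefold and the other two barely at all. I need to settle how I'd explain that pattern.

Arg75 is the main residue needed for inhibition by decanoic acid, and His20 makes a smaller, dispensable contribution. The simplest explanation is that the positively charged arginine anchors the carboxylate through a salt bridge, while the histidine adds a weaker hydrogen bond.

At 5 mM, wild type retains about 10% of its activity and H20A about 20%, so Rns still responds well without the histidine. R75A barely responds, so His20 alone cannot sustain inhibition. The double variant resembles R75A, as expected, although with almost no inhibition left to lose it can't tell me whether the two contributions are additive.

Could the alanines simply have spoiled the fold? A globally misfolded Rns would activate the reporter poorly, with activity falling towards the vector level. Instead, all three variants match wild type in solvent alone, so they are folded well enough to bind DNA and activate transcription. The resistant variants also stay active in 5 mM fatty acid, which is hard to square with a badly destabilised protein. What they have lost is specifically the response to the ligand, and at a residue positioned to contact it, so general misfolding doesn't explain the pattern.

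I'll plot each dose response relative to its own solvent control, show the unnormalised baselines alongside, and describe Arg75 as critical for inhibition and His20 as a modest contributor, consistent with their contacts to the carboxylate.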